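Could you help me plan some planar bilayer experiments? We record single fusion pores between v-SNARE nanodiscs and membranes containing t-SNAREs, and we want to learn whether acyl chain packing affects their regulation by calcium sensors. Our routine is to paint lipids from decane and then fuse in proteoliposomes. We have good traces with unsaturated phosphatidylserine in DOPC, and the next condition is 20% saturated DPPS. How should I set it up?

Change how you deliver the lipid. Painting requires a solution, and DPPS is too insoluble in decane, so expect failed membranes or less DPPS than you weighed out. A soluble, unsaturated substitute would remove your variable. Once hydrated, however, the mixture can form a bilayer with decane's help.

1. Suspend the lipids in pure water at 30 mM total.
2. Combine 5 µL with 1 µL of t-SNARE liposomes (about 400 µM lipid and 400 nM protein). This replaces your fusion step.
3. Dry the drop over the aperture for an hour under vacuum, keeping the cup horizontal.
4. Mount it immediately, fill the interior with buffer, and press firmly on top until a little passes through the plugged hole.
5. Fill the cis chamber, then reseal using a brush carrying only decane.
6. Exchange the cis buffer, and confirm thinning by capacitance and a quiet baseline.

Make your unsaturated controls identically. Sealing does not establish composition, which has only been inferred from function, so check that calcium stabilizes synaptotagmin-1 pores in DOPS while leaving those in DPPS unchanged.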